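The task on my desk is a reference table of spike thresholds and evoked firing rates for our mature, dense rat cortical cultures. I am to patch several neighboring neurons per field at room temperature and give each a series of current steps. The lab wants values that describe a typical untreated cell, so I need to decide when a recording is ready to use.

Most people would start as soon as input resistance looks steady. That won't serve me, because it looks steady in disturbed cells too. In cultures like ours, the mechanical push of a pressurized approach and indentation sends a calcium plateau through about a third of the neighbors and briefly makes them more excitable. My table would partly describe my own patching. Waiting brings threshold and firing back to about baseline, so I'll go by the clock. I'll log every seal and begin current steps in nearby cells 10 minutes after the latest one.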